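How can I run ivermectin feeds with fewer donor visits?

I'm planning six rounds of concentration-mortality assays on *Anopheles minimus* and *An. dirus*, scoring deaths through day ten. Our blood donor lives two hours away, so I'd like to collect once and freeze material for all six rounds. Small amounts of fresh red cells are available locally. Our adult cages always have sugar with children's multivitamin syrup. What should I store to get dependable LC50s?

Most people would freeze plasma and feed it alone, feeling reassured when females engorge and controls live. Unfortunately, the bias only appears with drug present. Concentration for concentration, plasma kills more *An. minimus* than whole blood does, yet fewer *An. dirus*. Calibrating on one would send your correction the wrong way for the other. Freezing whole blood won't help, because few females of either species will take it.

Fresh blood is best. Failing that, do this:

1. Separate and freeze plasma at collection. On feeding day, add fresh, compatible red cells to a hematocrit of 0.45.
2. Dilute the DMSO stock in AB-positive plasma in amber glass, then add one part to 99 parts of the rebuilt blood. Saline in plastic can lose much of the drug. If you instead start with plasma already containing drug, meal concentration is plasma concentration × (1 − hematocrit).
3. Book a donor visit to compare rebuilt and fresh blood at identical, partly lethal concentrations in both species. Their equivalence is not established.
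4. Change your cage diet. Provide 5% multivitamin syrup with 5% sucrose for 48 hours from emergence, followed by 10% sucrose, with new cotton daily. Leaving vitamins in can raise the *An. dirus* LC50 by more than half. The short course avoids most of this and appears to keep more controls alive than sugar alone.
5. Feed at 5–7 days old after 16–20 hours of water only. Hold engorged females on 10% sucrose for the ten days.
6. After piloting each species' range, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with C the meal concentration, b the fitted baseline and h the slope.

Support for the survival benefit is limited, and your syrup or colonies may behave differently. Include sucrose-only females from the same cohort in round one, and check that the short course keeps b low without moving the LC50 much.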